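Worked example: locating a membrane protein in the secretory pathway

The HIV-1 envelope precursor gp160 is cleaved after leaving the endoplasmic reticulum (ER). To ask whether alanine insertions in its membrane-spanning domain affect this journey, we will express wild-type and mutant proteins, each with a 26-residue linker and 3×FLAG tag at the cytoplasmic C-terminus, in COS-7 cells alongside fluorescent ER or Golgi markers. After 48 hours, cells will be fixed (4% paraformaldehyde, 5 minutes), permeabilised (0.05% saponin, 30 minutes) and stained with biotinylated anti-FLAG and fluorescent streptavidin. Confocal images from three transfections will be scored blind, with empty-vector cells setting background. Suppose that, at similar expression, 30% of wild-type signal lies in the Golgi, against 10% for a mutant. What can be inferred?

Let's start with what we see. The tag faces the cytoplasm, so saponin gives the antibody access at both ER and Golgi, provided we keep it in the staining buffers. After cleavage the tag stays on gp41, so we count precursor and gp41 together, and gp120 shedding costs us no signal.

Could streptavidin mislead us by binding endogenous mitochondrial biotin? To dilute 30% to 10%, extra background would have to make up two thirds of the mutant's signal. With similar expression and empty-vector cells setting background, that is implausible. Could the tag itself hold the protein in the ER? Both constructs carry it, and tagged wild type reaches the Golgi, so it is an unlikely source of the difference.

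We are also looking at a steady state, so faster departure from the Golgi could lower the fraction. That would require a large acceleration, whereas a disturbed membrane span more readily impairs ER exit. Our ER marker distinguishes these possibilities.

We can infer that the insertion reduces Golgi localisation, most likely by impairing ER-to-Golgi transport, with a matching rise in ER signal expected. We cannot infer a threefold slower rate or its molecular cause. Reduced gp160 cleavage on an anti-FLAG blot would support this reading.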